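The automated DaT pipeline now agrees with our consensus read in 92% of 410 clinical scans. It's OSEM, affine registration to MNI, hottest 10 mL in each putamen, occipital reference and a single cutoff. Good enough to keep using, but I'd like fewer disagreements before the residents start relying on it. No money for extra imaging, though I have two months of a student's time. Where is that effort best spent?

Spend it on the roughly 33 disagreements, testing head size bias first. Affine registration leaves small heads with oversized striata, so a fixed 10 mL samples only the hottest core, inflating their ratios.

1. Spend two weeks reviewing registration, reference placement and follow-up, with blinded rereads mixed with concordant scans. Sometimes the readers will be wrong.
2. Plot error direction against sex, age and DET, the native-to-template affine determinant (larger for smaller heads). If size matters, select 10 mL × DET^0.6 within generous masks to follow striatal size, or add DET as a covariate. Expect a modest gain, and verify it with your occipital reference.
3. Try age-adjusted limits, the worse posterior putamen and asymmetry, which help catch early disease.
4. Reserve two weeks for cross-validation on all 410, refitting cutoffs within each fold.

I'd leave reconstruction alone. If the remaining errors hug the cutoff, add an indeterminate band that sends residents to a senior reader.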